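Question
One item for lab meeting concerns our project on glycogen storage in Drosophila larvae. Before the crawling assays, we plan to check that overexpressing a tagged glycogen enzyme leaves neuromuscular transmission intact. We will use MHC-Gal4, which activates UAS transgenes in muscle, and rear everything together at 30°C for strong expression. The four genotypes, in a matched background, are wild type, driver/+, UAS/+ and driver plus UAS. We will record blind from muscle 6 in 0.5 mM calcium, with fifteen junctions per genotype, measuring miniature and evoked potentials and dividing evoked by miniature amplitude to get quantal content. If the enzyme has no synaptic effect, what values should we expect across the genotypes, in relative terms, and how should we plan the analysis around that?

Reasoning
Your simplest expectation would be four equal groups, so consider what each muscle contains by the time you record. All have developed at 30°C, which can alter junction growth and physiology, but warmth alone is shared and cannot separate them. The matched background and blinding remove other obvious differences. UAS/+ could leak a little enzyme, but if the enzyme is inert, that should not matter either.

Gal4 is harder to dismiss. Two genotypes have spent larval life making a foreign transcription factor from a very strong muscle promoter, at a temperature chosen to increase its activity. Driver/+ muscle carries that burden even without a transgene to activate. I know from general Drosophila biology that abundant Gal4 can disturb cells, although your design cannot tell me by how much. In muscle, a plausible consequence is a smaller response to each vesicle, through changes in receptors or membrane properties.

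The nerve may then respond. This junction is known to compensate for reduced glutamate receptor function by releasing more vesicles. Miniatures would shrink while evoked potentials stayed near normal, and your division would return a higher quantal content. For illustration, miniatures at 80% of normal with an unchanged evoked response give 125% quantal content. If compensation is incomplete in the heat, evoked amplitude would fall too. Nonlinear summation can compress large responses at this calcium level, but would not itself split otherwise equivalent genotypes. Against wild type alone, the driver's effect would look like your enzyme's doing.

I therefore expect two pairs, with wild type resembling UAS/+, and driver/+ resembling driver plus UAS. My best guess is that the driver pair will have smaller miniatures, similar or slightly smaller evoked potentials and higher quantal content. I am fairly confident of the pairing, but much less sure that the pairs will separate in that way.

Make driver plus UAS versus driver/+ your primary comparison for all three measures, without pooling controls. Call transmission intact if those confidence intervals, calculated with junctions nested within larvae, fall inside a margin you set beforehand.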